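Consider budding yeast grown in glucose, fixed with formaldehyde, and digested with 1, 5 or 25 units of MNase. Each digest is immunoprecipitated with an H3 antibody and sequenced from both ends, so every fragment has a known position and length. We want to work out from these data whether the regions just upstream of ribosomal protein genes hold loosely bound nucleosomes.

Fragile nucleosomes are cut internally even at 1 unit, so their fragments miss the mononucleosomal window. Let s count a site's fragments under 140 bp, S all such fragments, and N the whole library. All-size coverage gives these fragments weight s/N = (s/S)(S/N). Since S/N may be only a few percent, occupied promoters look empty. Removing that factor gives the right profile: 10⁶ × s/S in the lightest digest. Further cutting destroys these particles, so find promoter peaks there and confirm that they fade at 5 and 25 units, normalizing each digest likewise.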